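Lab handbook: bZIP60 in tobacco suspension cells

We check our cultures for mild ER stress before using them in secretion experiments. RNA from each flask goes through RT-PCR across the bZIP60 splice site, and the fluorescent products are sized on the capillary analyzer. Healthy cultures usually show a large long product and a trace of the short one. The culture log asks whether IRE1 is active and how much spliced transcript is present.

Counting the whole short peak overstates splicing, because PCR can make it from unspliced template. Evidence comes from Arabidopsis, so measure this in tobacco.

1. Run genomic DNA replicates alongside, matching unspliced input and PCR conditions. They lack spliced molecules, so their short peak is background.
2. Test template dilutions, because unspliced saturation inflates percentages. If it saturates, obtain copies from a spliced RNA standard curve.
3. Subtract the background in matching units, since it could explain everything.
4. Log splicing only when the remainder exceeds three background standard deviations, because background varies.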